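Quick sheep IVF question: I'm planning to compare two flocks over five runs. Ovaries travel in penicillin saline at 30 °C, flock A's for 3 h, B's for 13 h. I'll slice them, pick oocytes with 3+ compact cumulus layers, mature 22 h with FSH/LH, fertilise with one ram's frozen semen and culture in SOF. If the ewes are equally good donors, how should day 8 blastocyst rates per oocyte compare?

Warm saline transport was developed for abattoir ovaries reaching the laboratory within a few hours. It relies on follicles tolerating a short interruption of their blood supply. Flock A's ovaries fit that assumption, but flock B's spend more than four times as long without circulation.

The main risk is therefore warm ischaemia. At 30 °C, metabolism continues at a substantial rate, while saline supplies no nutrients and little oxygen reaches the follicles. Glucose and ATP fall, lactate accumulates, and the follicular fluid acidifies, damaging oocyte mitochondria and the supporting cumulus cells. Penicillin prevents none of this. For the comparison to hold, ten extra hours would have to cost almost no developmental competence. Some species, notably the horse, tolerate longer delays reasonably well, and cooler storage slows the damage, but sheep ovaries at 30 °C have neither advantage. A large loss is likely.

Selecting oocytes with three or more compact cumulus layers might seem to remove the damaged ones. However, appearance mainly excludes obvious degeneration, and an oocyte can look acceptable, or even mature and cleave, after losing the ability to form a blastocyst. Using the same ram and media cannot cancel an injury that affects only one flock, and all five runs would repeat it.

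Flock B should therefore give a much lower day 8 blastocyst rate, even with equally good donors. As rough estimates, A might yield 20 to 35% per oocyte, while B would probably yield a few percent or none. That gap would say nothing reliable about the ewes. Transport should be matched at about 3 to 4 h, or B's oocytes collected near the abattoir and shipped in maturation medium in a portable incubator, with A's handled identically. Holding one ovary from each A ewe for 3 h and the other for 13 h would measure the transport penalty directly.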